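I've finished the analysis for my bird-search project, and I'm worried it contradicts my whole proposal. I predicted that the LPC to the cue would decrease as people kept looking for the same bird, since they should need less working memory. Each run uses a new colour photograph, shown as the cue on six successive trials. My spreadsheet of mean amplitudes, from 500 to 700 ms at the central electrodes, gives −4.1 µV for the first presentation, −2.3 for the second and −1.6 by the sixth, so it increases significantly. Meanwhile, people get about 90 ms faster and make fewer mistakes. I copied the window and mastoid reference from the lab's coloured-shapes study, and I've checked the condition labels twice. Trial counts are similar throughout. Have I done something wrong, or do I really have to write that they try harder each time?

No, you don't have to write that they try harder. Your numbers look fine, but the LPC label probably doesn't fit. Unlike simple shapes, new photographs can evoke a negative slow wave in this window. Going from −4.1 to −1.6 µV looks like that negativity shrinking.

Polarity depends on the reference, so first plot Fz, Cz, Pz and a scalp map, collapsed across repetitions. A sustained frontocentral negativity supports the slow wave. Then map the sixth minus first difference, where a late parietal positivity suggests recognition. Score the N2 (200 to 250 ms) and N400 (350 to 450 ms) separately, since your big change at the second presentation could be fading novelty carrying over. Check too that the waveforms aren't already drifting apart at cue onset, which would suggest a baseline problem.

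Keep your planned window, report that the predicted LPC decrease wasn't seen, and label this explanation post hoc. People clearly learned, and a shrinking slow wave fits your idea of falling working memory demand, but this measure can't isolate it.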